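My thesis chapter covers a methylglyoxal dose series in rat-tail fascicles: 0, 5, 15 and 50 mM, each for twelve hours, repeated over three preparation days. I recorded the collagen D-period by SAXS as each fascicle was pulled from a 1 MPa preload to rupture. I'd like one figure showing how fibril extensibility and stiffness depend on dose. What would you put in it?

Most people would plot yield strain, (D_yield − D₀)/D₀, against dose, but the preload period D₀ may itself fall with dose. Strong treatment can remove 1–2 nm, and untreated fibrils extend only slightly more than 2 nm before yield. You could get a convincing upward trend with every group yielding at an identical period. Extension in nanometres has the same weakness.

Make the first panel D₀ against dose, since the shift is poorly known at lower concentrations. If it is flat relative to control extension, strain is fine. Otherwise, add three panels:

- Show stress against absolute D for each fascicle.
- Show D at tissue yield, found by a 0.2% offset. Resolve split peaks with two Gaussians.
- Show stiffness in MPa/nm, the greatest slope of smoothed fibril stress against D. Assuming negligible matrix load, fibril stress is tissue stress divided by about 0.74.

For each dose minus control, tabulate the terms of Δextension = ΔD_yield − ΔD₀ with confidence intervals, including preparation day as a factor. Put percentage strain in that table, and let ΔD_yield decide whether fibrils reach a longer period.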